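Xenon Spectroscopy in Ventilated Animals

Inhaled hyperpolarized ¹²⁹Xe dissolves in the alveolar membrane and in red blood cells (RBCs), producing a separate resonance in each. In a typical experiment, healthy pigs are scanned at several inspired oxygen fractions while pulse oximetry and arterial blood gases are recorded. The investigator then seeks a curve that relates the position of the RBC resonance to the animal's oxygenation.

The curve should be built within the species, using arterial oxygen pressure (PaO₂) as the predictor. Borrowing the human saturation curve introduces two errors. The first is direction, since oxygenation raises the human RBC shift but lowers that of the pig. The second is the implied plateau, since the pig resonance appears to continue downward after arterial hemoglobin is saturated, losing roughly 2 ppm between 40% and 100% oxygen.

Over that interval, a planning estimate in ppm is 208.8 − 0.01 × (PaO₂ − 180), with pressure in mmHg. To obtain a working calibration, hold each oxygen level for about 20 minutes, sample arterial blood, scan at a fixed inflation, and regress shift on pressure. The membrane resonance serves as an internal control because it remains near 197 ppm. A true response changes the distance between the two dissolved peaks, whereas reference drift carries them together.

Support for this relationship is limited, and it should be checked with intermediate levels in random order. The resulting curve applies only to healthy pigs.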